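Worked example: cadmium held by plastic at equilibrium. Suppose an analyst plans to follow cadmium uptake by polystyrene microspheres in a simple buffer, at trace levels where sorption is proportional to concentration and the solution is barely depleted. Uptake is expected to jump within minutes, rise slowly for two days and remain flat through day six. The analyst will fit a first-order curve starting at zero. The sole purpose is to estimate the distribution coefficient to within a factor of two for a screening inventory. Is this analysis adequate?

It is adequate. A fast early rise matters when rate constants are estimated or compared, because an exponential forced through zero blends two timescales and can give a k up to about tenfold above the slow-phase value. Here only the equilibrium coefficient is wanted, and the measurements reach a plateau. Whatever produces the initial jump, the ordinary fit then gives a coefficient within roughly 10% of that from a model with an explicit early transient. The analyst should fit q = qe[1 − exp(−kt)], divide qe by the equilibrium dissolved concentration, and report the result.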